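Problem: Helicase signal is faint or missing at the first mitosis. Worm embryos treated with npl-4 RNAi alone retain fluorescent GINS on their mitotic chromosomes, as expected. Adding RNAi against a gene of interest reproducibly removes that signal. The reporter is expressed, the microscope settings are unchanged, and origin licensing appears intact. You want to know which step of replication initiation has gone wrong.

Cause: Either CMG never formed, or it formed but was not activated. Both can leave mitotic chromosomes bare.

Remedy: Omit npl-4 RNAi and record tagged histone and GINS beside the polar body as meiosis II ends. Pronuclear migration is too late. Both faults keep the maternal chromosomes condensed longer than in untreated embryos, so compare their GINS signal with the nucleoplasm during that delay. No enrichment, despite normal licensing and nuclear GINS, indicates an assembly fault. Lingering enrichment suggests an activation fault, in which case verify that CDC-45 is bound too.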